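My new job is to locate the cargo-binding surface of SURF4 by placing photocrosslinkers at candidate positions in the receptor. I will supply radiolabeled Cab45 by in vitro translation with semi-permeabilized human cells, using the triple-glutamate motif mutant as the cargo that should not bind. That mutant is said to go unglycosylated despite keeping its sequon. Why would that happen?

The cause is unsettled. In this system the mutant is cleaved and gets no glycan, but I cannot say whether acidity is to blame or whether a change in cleavage timing or position hides the sequon. Other groups' findings are mixed, so I will digest both cargos with PNGase F beside undigested controls. Matching downward shifts would let me use them as they are. Otherwise, a missing crosslink could reflect either motif or sugar, so I will map the surface with Asn-to-Gln in both cargos, where the motif mutation still impairs binding.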